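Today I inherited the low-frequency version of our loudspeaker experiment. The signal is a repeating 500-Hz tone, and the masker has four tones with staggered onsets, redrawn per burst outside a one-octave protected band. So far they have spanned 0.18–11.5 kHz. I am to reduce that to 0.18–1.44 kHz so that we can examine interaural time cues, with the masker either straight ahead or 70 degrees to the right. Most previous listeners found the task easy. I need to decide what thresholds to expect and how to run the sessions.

I should prepare for co-located thresholds about 20 dB higher and measure a new baseline for everyone. My first instinct was to scale by density. The usable width goes from five octaves to two, and 10 log10(5/2) is 4 dB. But that only counts energy. Our task is easy because the repeating signal stands apart from widely scattered tones. With all of them in three octaves around it, that separation can largely vanish, and masking can be as strong as if I had put tones inside the protected band.

First, I will measure quiet thresholds and express everything relative to them. People now near quiet have the most to lose. Anyone already struggling may change little, so I expect a tighter group.

Second, I will run an energetic reference with four tones within a third of an octave of 500 Hz, at our usual level and timing. That is my first estimate of each person's narrow, co-located threshold. Until I have it, I will move staircase starts and ceilings up 20 dB, within safe exposure limits.

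Third, I will interleave the two ranges in the same listeners. I will also include a ten-tone broad masker, which matches the narrow one's two tones per octave, to see what density alone does.

Fourth, I will subtract the 70-degree threshold from the straight-ahead threshold separately for each range.

Finally, I will check individuals before interpreting a small release. Someone barely masked has almost nothing to recover. The low band could turn a few decibels of benefit into a few tens, though heavy masking does not promise that.

My 20 dB is only a planning value, with modest evidence behind it and no established mechanism. The interleaved runs will test it. I would expect less if fixed masker frequencies had already made our baseline difficult, and I would not carry it over to noise, speech, dense maskers or a band far from the signal.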